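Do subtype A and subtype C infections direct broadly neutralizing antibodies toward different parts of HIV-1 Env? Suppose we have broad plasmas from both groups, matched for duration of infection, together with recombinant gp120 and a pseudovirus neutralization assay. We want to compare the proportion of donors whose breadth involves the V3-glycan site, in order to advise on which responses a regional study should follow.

Begin with how a donor gets counted. Let p be the true proportion of broad plasmas that depend on N332, and let d be the fraction of those that gp120 depletes well. If only well-depleted samples go on to mapping, the expected observed proportion is p × d.

Some N332-dependent broad plasmas are only weakly depleted by the monomer, so d can be well below 1. It can be around a half, although other laboratories find that gp120 removes most such activity. It therefore has to be checked in the samples at hand.

The observed ratio between groups is (pA / pC) × (dA / dC). Nothing guarantees that the second factor equals 1. If d were a half in one group and near 1 in the other, identical true frequencies would appear to differ twofold, and recruiting more donors would not help. The remedy is a measurement that does not involve d.

1. Titrate every broad plasma against wild-type pseudoviruses and matched single and double N332-supersite glycan knockouts. Use one panel, spanning subtypes, for both groups.

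2. For each pair, compute R = wild-type ID50 / knockout ID50. Because the pair is otherwise matched, R reflects the effect of losing those glycans.

3. Score a plasma as dependent when R exceeds 2 in more than three backgrounds. This is a usable convention, with no claim to be the best one.

4. Test the apex, the gp120-gp41 interface and the membrane-proximal external region alongside, and keep unmapped plasmas in the denominators.

5. To see whether beads miss activity locally, take weakly depleted positives and measure R in their gp120-adsorbed and control-bead portions. If R stays above 2, N332-dependent activity escaped. If the wild-type titer falls and the knockout effect vanishes, gp120 captured that activity.

Compare the subtypes using the proportions from step 3, with confidence intervals, and admit every broad plasma regardless of its depletion.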